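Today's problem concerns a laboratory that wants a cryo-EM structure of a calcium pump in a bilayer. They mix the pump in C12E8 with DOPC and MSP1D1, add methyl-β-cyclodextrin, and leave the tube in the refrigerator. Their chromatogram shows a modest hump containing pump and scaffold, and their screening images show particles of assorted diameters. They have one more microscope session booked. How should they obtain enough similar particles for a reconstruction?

The usual first move is to collect more images and let classification discard the misfits. But software cannot recover discs that never formed, so look back at the refrigerator.

You may think any temperature above the lipid's phase transition will do. With cyclodextrin, that is not enough. Detergent disappears quickly, and cold lipids apparently exchange too slowly to settle into uniform discs. Leaving the tube longer is a poor bet.

Have them make a fresh, glycerol-free mixture and give it 5 minutes at 30 °C. They then add one cyclodextrin per detergent molecule, all together, and mix. Remember that 1% C12E8 is 18.6 mM, and that concentrated protein and lipid stock both contribute. After 15 minutes at 30 °C, they can go cold, with 20 minutes at 100,000 × g followed by detergent-free size exclusion.

We know this effect from empty discs, so the gain with a pump needs checking. Before freezing grids, they should see a sharper 280 nm peak and confirm that resolubilised pump turns over as fast as the starting enzyme.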